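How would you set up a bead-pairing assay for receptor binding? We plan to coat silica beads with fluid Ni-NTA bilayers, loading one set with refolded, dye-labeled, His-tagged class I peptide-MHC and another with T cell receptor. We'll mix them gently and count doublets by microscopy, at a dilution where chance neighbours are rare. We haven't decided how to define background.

Accidental proximity is the obvious concern, and your dilution covers it. However, a doublet count doesn't say who stuck to whom. Wherever two surfaces display dense, mobile copies of a molecule, those copies may bridge them, probably by pooling individually trivial attractions. Two ligand beads joined that way would be counted as recognition, exaggerating your receptor's activity.

On giant Ni-NTA vesicles, this sort of class I preparation can cause adhesion all by itself, while many other His-tagged proteins cannot. Rigid beads make smaller contacts, so I only suspect that it carries over.

Settle it by running peptide-MHC beads alone, with the same coating density, total bead concentration and mixing as the assay. Compare them with receptor beads alone and CD58 beads alone, over three preparations. Self-binding should appear as extra doublets relative to CD58. In the real mixture, colour the two sets differently, and count mixed pairs separately from ligand–ligand pairs.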